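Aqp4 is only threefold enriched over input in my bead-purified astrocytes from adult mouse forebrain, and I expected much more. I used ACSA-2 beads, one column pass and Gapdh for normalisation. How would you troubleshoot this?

Threefold may be fine, because enrichment is capped by what you start with. If astrocytes supply 25% of the RNA in your dissociated input, even perfect purity gives only fourfold. Dissociation kills many neurons, so that's quite plausible.

I'd check depletion first, running Snap25, Mbp, Cx3cr1 and Pecam1 on input and eluate. Add Aldh1l1 and Slc1a3, and a second reference such as Rplp0, since Gapdh varies between cell types. If contaminants fall tenfold or more, carry on. Flow cytometry of both fractions gives a direct purity estimate, though bound beads can weaken ACSA-2 staining.

If contaminants persist, remove myelin and debris thoroughly, use Fc block and pass the eluate over a second column, accepting some loss of yield. Stubborn Mbp calls for myelin depletion beads beforehand, or FACS excluding O4-positive cells. For stubborn Snap25 and Pecam1, try FACS for only ACSA-2-high cells and repeat the qPCR, since intermediate-staining material carries neuronal and endothelial RNA and beads may retain it.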